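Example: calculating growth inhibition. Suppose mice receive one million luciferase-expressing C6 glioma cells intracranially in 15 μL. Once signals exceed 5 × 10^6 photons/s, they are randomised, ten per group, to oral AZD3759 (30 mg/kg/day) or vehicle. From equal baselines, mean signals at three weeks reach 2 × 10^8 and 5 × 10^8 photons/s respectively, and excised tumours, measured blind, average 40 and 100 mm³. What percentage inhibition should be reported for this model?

The direct calculation compares the treated and control means at the endpoint: inhibition = 100 × (1 − treated/control). The light signals give 100 × (1 − 2/5) = 60%, and the excised volumes give 100 × (1 − 40/100) = 60%. Subtracting a baseline near 5 × 10^6 photons/s would only move the first figure to about 61%.

Could the luciferase label undermine this? Introducing a reporter and selecting cells can produce a line that grows somewhat differently from its parent. However, both groups received the same labelled cells and were randomised after their tumours had established, so any such change is shared and cannot create the gap between them. The figure is also being reported for this model, of which the labelled line is a part, so it does not depend on unlabelled C6 cells growing at the same rate. The label could distort the comparison if the drug changed the light emitted per cell, but the blinded volume measurements do not rely on light and show the same reduction.

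The calculation therefore stands. Report that AZD3759 at 30 mg/kg/day inhibited the growth of intracranial luciferase-expressing C6 tumours by 60% relative to vehicle at three weeks, by both bioluminescence and excised volume, with ten mice per group.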